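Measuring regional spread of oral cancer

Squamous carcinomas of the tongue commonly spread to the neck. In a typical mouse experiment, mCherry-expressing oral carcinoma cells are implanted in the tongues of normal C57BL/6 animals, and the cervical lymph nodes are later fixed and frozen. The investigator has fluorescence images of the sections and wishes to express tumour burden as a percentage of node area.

Stain the sections for CD21/35 and IgD, and omit from the tumour outline all lacy fluorescence that follows CD21/35-bright networks within the IgD-outlined follicles. These networks consist of follicular dendritic cells, which retain foreign protein arriving in lymph. They can therefore fluoresce in a node free of cancer. An intensity threshold includes them, and because they are stromal cells, so does a CD45-negative filter.

Take nodes at a common primary tumour size, so that growth is not mistaken for spread, and examine three or more separated levels. Small deposits require sampling of the whole node. A blinded reader should outline only intact cells with a DAPI-stained nucleus, reporter-filled cytoplasm and none of the host markers, using confocal stacks beside follicles. CD169 and LYVE-1 on adjacent sections distinguish sinus macrophages, whose punctate signal is also omitted, and lymphatics. Then calculate:

Burden (%) = 100 × summed confirmed tumour area / summed node area.

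The evidence for this artefact is limited to tdTomato in one mammary model. To learn whether mCherry behaves likewise, measure network-associated fluorescence separately and inspect nodes draining a labelled tumour that seldom metastasises.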